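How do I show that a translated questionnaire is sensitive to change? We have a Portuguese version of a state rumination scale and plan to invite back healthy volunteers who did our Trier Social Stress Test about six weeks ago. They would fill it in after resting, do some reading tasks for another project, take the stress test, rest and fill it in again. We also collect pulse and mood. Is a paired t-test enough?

The usual paired test assumes that rumination really rises, so with returning volunteers it could condemn a sound translation. On second exposure, reliable increases over an early baseline can become as rare as measurement error predicts, while pulse and negative mood still respond. Roughly a third of high trait ruminators may score reliably lower. That need not mean reversal, because scores could fall during your reading tasks and mask a later rise.

Recruit newcomers if you can. Either way, administer the scale immediately before the stressor as well, keeping the other two ratings after matched rests. Analyze newcomers and returners separately, split by trait rumination, against both baselines.

Alongside mean change, divide each person's change by SD × √(2 × (1 − r)), with SD the baseline standard deviation and r the reliability. Use that divisor for both exposures. Report how many exceed 1.96, fall below −1.96 or do neither. About 2.5% per tail is chance.

The pattern comes from a single laboratory, so pilot it. If only newcomers rise, suspect repetition before blaming your translation.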